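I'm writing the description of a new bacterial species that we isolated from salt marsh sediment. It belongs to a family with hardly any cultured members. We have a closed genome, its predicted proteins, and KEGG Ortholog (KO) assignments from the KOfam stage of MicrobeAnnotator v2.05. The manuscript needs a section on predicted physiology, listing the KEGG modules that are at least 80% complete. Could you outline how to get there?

Your assignments come from scoring proteins against profiles, each built from known members of one KO. Most profiles carry a bit score threshold, but those built from very few sequences have none. Your annotator accepts any match to these, whatever its score or e-value, so using the list unchanged could credit your species with pathways it lacks. The first two steps matter most.

1. Take the profile metadata from the KOfam release you used, and list every KO without a numeric threshold.

2. Strike those KOs from your assignments, even though they are labeled as KOfam calls.

3. Where you need one, run the profile against the sequences it was built from, and reinstate only hits that reach the lowest resulting score. The stray-KO option in anvi'o offers this. An e-value filter is no substitute, since superfamily relatives with other functions can pass it. If rescoring is impossible, describe the affected modules as unassessed.

4. Retain hits to all other profiles when they meet the threshold.

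5. Obtain unfiltered search results, repeating the search if necessary. For every protein still unannotated, collect the hits with an e-value no greater than 1e-5 and a bit score at least half the threshold. Annotate it only if they all name a single KO. In anvi'o, set the fraction to 0.5 explicitly. Expect roughly a tenth more annotated genes, and possibly more in a family as little studied as yours.

6. Take each protein's accepted hit with the lowest e-value, calculate completeness, and apply your 80% criterion.

Finally, see which modules changed after steps 2 and 5. For any trait you intend to highlight, inspect reference alignments, conserved domains and neighboring pathway genes. Support for this procedure is only computational, the cutoffs in step 5 may not be the best ones, and a recovered protein may use a related substrate.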